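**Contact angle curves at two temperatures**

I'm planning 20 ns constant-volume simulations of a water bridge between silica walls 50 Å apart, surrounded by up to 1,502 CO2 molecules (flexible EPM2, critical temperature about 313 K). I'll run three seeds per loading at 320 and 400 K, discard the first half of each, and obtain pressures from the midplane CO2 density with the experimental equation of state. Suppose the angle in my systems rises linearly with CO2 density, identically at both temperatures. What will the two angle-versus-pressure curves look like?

Let's start from what we plot. If angle is one linear function of density, each angle-versus-pressure curve is just a CO2 density isotherm with its vertical axis rescaled.

Where could we go wrong while all three seeds agree? They cannot check the pressure conversion. Our model's critical temperature is about 313 K against 304 K for real CO2, so at 320 K it is nearer criticality than the equation of state assumes. Its own pressures could differ by roughly 1–2 MPa around the steep region, and perhaps more at the highest densities. That matters for quoting a precise pressure, but both fluids are supercritical at both temperatures, and reversing the comparison would take an error of roughly 10 MPa at intermediate density. Moreover, the plotted shape comes from the experimental isotherm we chose.

We might also worry that wall adsorption contaminates the density. The midplane is 25 Å from either wall, beyond the strong layering, so sampling away from the bridge should leave only a modest error.

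We should therefore see two different curves sharing a low-pressure intercept. At 320 K the angle rises gently, climbs steeply around 9–11 MPa, then flattens without a discontinuity. At 400 K it rises more gradually, almost linearly over much of the range, and lies below the 320 K curve at equal pressure. For example, 0.6 g/mL gives the same angle at roughly 12 MPa and 33 MPa respectively. Replotted against density, the curves collapse onto one line.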